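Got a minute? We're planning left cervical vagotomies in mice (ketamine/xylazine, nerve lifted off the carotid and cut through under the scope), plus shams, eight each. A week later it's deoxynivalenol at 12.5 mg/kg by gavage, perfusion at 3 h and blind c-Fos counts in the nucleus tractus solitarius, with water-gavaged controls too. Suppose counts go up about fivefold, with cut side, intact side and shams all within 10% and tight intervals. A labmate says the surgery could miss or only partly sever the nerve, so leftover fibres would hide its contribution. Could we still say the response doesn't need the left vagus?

Your labmate's worry depends on how much nerve could realistically survive. To hide a required contribution while leaving counts within 10% of sham, a substantial share of fibres would have to remain in most of the eight mice. The cervical vagus is a single, readily visible trunk, and you are lifting it and cutting through it under the scope, so you can see the ends separate. Spared branches are a much bigger concern in subdiaphragmatic surgery. An occasional miss would leave the other animals showing the deficit, and a week is far too short for functional regrowth to the gut. Noting the separated stumps at perfusion is easy, but I don't think this explanation holds up.

I'd also ask whether the intact side is a fair reference. Vagal afferents end mainly on their own side, but some cross, so a cut could lower both sides and disappear in the left-right comparison. Your shams cover that, because both sides match animals with two intact nerves.

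The other difference from shams is the nerve injury itself, which might add c-Fos and offset a lost toxin response. It would have to replace the missing signal almost exactly. Acute surgical c-Fos should have largely subsided by a week, and operated mice given water will reveal any persistent elevation, so that is unlikely to be hiding anything.

So yes, with those results you could say that the NTS c-Fos response to 12.5 mg/kg deoxynivalenol at 3 h doesn't require an intact left cervical vagus, and give the interval as the limit on any reduction. Keep the wording to the left nerve. The right vagus remains, and circulating toxin or gut hormones can act through the area postrema, so the result wouldn't establish independence from all vagal input, or that the left nerve normally carries no signal.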